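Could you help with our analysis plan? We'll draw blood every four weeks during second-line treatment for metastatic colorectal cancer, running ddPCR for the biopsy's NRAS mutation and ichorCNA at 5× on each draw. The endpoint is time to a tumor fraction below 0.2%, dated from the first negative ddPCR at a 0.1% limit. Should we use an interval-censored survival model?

Before choosing a model, consider what counts as an event. You are equating the disappearance of one tracer with the decline of everything it traces. That works only while the two stay linked, and the tracer cannot tell you when they have parted.

Plasma can be negative for a confirmed driver while retaining substantial copy number signal. Clonal evolution is one possible explanation, though none is established. Such patients would be scored as clearing early, flattering the treatment under any model. Requiring an ichorCNA zero wouldn't rescue the endpoint. In some datasets the estimates stall near 5%, so hardly anyone would clear, while in others they hit zero with variants still detectable.

Interval censoring suits your schedule, but rename the event "NRAS mutation undetected", because that result puts no 0.2% ceiling on tumor fraction. Before analyzing outcomes, establish the sequencing floor from healthy donors who aren't in your reference panel and patient samples independently known to have low burden. Donors alone can make it look too low. Record any plateau values as unquantifiable, and don't fit trends through them.

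Then specify that a negative draw well above the floor plausibly contains real tumor signal. Review its copy number profile against the biopsy, the neighboring draws and the clinical course, and repeat the survival analysis without counting those draws as events.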